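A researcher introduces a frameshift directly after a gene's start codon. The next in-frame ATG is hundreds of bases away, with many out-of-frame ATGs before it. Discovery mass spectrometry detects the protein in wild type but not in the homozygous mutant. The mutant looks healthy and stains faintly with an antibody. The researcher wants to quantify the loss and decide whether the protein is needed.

A message frameshifted near its start can escape decay and continue to produce protein, probably from a downstream in-frame ATG.

**1. Why can this mutant not yet serve as the blank?**

Its staining may be real. Expression can persist behind many out-of-frame ATGs, and peptide identifications are not proportional to abundance, so they can reach zero while protein remains. Forcing quantification of unidentified peaks gives only a rough upper bound. Blanking on the mutant could lower every reading by up to about a tenth of the wild-type level. This figure rests on one large protein, with the mechanism inferred, and other genes may leak more or not at all.

**2. How should the researcher identify and measure the signal?**

First, measure the mRNA by qRT-PCR. Normal or raised levels keep translation plausible. Ribosome association adds support without revealing the frame.

Second, predict which domains and epitopes the downstream product retains. Each skipped codon removes about 0.11 kDa, so a very large protein may look unshortened.

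Third, check whether several antibodies detect signal in the expected cells and compartment.

Fourth, make an independent null, preferably by deleting the gene. Confirm that its transcript is gone, and examine the locus for rearrangements.

Fifth, and most importantly, stain wild type, mutant and null together, including overexposed views of the normally brightest cells. Signal found in the mutant but missing from the null indicates residual protein.

Sixth, estimate the fraction as (M − N)/(W − N), using the mean unsaturated intensities of mutant, null and wild type. If replicates cannot distinguish M from N, the signal can be treated as background.

**3. What can be reported without a null?**

Subtract only independently measured background, such as staining without primary antibody, and call the rest possible residual protein. Describe the mutant as having strongly reduced expression. Its good health does not prove the protein dispensable, because a little may suffice.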